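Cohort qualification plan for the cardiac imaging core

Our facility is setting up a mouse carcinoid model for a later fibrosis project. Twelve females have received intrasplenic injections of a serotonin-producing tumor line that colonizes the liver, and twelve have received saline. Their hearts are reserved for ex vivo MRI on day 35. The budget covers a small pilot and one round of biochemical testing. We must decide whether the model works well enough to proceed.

The decision will rest on serotonin measured directly in urine. Requiring a rise in 5-HIAA, as clinical practice suggests, could make us abandon a working model, because that metabolite may hardly change in mice with remodeled valves. No blood will be drawn from hearts destined for MRI.

1. Staff will check both compounds in the pilot, since experience elsewhere is inconsistent. Sham urine will set the dilution and quantification limit, as only traces of serotonin are expected.
2. Mice will occupy separate metabolic cages for 24 hours from day 34, and their urine will go straight into the freezer.
3. Thawed urine will be spun (2,000 × g, ten minutes, 4°C) and adjusted to pH 2–3. Unconjugated serotonin will be read by electrochemical HPLC, with creatinine determined on the same specimen.
4. Each score will be ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].

We will proceed if scores exceed those of saline controls and accompany enlargement confined to the right valves. A correlation across pooled groups will not be presented as a dose response.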